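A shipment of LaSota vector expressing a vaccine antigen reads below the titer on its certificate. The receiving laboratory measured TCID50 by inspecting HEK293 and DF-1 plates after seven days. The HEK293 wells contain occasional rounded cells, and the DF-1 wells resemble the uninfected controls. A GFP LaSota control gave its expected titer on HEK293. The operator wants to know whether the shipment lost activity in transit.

The likely cause is infection that is hard to see. HEK293 may show only isolated rounding and DF-1 nothing at all. A passing GFP control does not exclude this, because visibility depends on the construct and medium.

Before rejecting the shipment, repeat the dilutions on adherent Vero cells in serum-free VP-SFM with 1 µg/mL TPCK-trypsin, including trypsin in the mocks. Read on days 4 and 7, counting wells with aggregates or monolayer disruption absent from mocks. Few constructs have been checked, so titrate the same vial on both Vero and HEK293 to confirm the explanation.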